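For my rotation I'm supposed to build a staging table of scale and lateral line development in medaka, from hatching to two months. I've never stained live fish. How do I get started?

Start by practising on a few spare fish with two simple bath stains, alizarin red S for mineralised scales and DASPEI for neuromasts. Check that your animal protocol covers both, and ask someone to supervise your first anaesthesia.

- For scales, use 0.01% alizarin red S in tank water, adjusted to about pH 7.4, for 15 to 30 minutes. Rinse three times and view with a red filter set.
- For neuromasts, use 0.005% DASPEI for 15 to 20 minutes in the dark. Rinse twice and image promptly with a GFP set, ideally long-pass.
- Anaesthetise in buffered tricaine at about 150 mg/L, lay the fish on wet agarose and photograph it with a scale bar. Aim to have it back in clean water within five minutes.

Use the dyes on separate fish initially, because DASPEI can bleed into the red channel. If alizarin is faint, 0.1% to 0.2% buffered calcein for ten minutes is a bright green alternative.

Sample about ten fish twice weekly for the first month, then weekly, keeping temperature and density constant. Record age, standard length, scale coverage and neuromast counts by line. Organise the table by length, which predicts development better than age, and anchor it to Iwamatsu's medaka stages.

Ask the facility for fish of several ages now, so you can draft the whole series without waiting two months.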